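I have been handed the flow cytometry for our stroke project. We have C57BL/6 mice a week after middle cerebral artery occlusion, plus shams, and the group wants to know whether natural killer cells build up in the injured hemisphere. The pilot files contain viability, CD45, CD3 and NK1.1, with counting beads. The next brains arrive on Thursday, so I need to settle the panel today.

What else could land in CD45+CD3−NK1.1+? An infarct is full of activated microglia and macrophages, and both can be NK1.1-positive in symptomatic SOD1-G93A spinal cord. Microglia there upregulate Klrb1c, the NK1.1 gene, so the protein is probably real and Fc block would not rescue me. If stroke does the same, my gate could swell without one extra lymphocyte.

That evidence comes from one ALS model, and labs disagree, so I must test it here.

I'll add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. Before looking at NK1.1, I'll separate CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidates, then clear F4/80+ cells from the candidates. My NK count will be the remaining CD3−NK1.1+NKp46+CD49b+ cells, with CD49a flagging type 1 innate lymphoid cells. I mustn't dump CD11b+ events, since mature NK cells are among them.

Then I'll backgate the old population onto CD45 versus CX3CR1. If it falls among myeloid cells, I'll sort those and measure Klrb1c. The pilot gets labelled “CD45+CD3−NK1.1+ cells, lineage unresolved.”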